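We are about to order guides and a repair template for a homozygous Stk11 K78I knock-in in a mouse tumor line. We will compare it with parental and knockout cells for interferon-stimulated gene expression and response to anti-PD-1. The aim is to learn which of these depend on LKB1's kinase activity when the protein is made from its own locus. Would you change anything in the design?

Make a homozygous D194A knock-in as well, and use it as your inactive control. K78I reportedly retains around 10% activity and keeps transcription nearer wild type, while D194A is nearer the knockout. A function preserved in K78I cells could therefore still be catalytic. Whether K78I rescues at endogenous levels is unknown, so test both alleles side by side.

Choose clones with LKB1 levels matching the parental line, and confirm that D194A gives no more phospho-SIK than the knockout. Score each phenotype separately, and call one kinase-independent only if the knockout loses it and D194A preserves it.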